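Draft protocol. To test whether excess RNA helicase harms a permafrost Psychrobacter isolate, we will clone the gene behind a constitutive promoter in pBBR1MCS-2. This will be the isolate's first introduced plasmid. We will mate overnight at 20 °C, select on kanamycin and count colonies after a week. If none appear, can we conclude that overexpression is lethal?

Comments. Your evidence would be an absence of growth, yet growth also requires an untried host to copy the vector. DNA that arrives but isn't copied is diluted away, whatever it encodes. A harmless helicase could therefore be declared lethal.

Despite its broad-host-range label, pBBR1MCS-2 can fail in Psychrobacter, probably at replication, since adding a native replication region can make it usable. Laboratories differ, and the plain vector works in at least one strain, so check yours before cloning.

1. Obtain a mobilizable shuttle with a native Psychrobacter replicon, such as pPS-BR.
2. Mate it empty into the isolate, beside empty pBBR1MCS-2, and compare transconjugants per recipient.
3. Recover intact plasmid from purified colonies.
4. Clone the helicase into a backbone that passes, and suspect toxicity only if the construct fails while that empty backbone gives colonies in parallel.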